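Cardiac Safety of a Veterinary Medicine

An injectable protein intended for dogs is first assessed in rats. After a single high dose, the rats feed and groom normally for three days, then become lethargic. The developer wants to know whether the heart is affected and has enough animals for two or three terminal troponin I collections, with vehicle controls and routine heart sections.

Most people would bleed at peak exposure and again when lethargy appears. Both samples can miss lasting damage, because troponin may rise while animals look healthy and normalize before they sicken. Routine histology can miss it too. Instead, bleed treated and control rats at about 24 and 48 hours, using any third collection at 6–8 hours. Both later times matter because laboratories disagree on whether troponin falls after 36 hours or remains raised at 48. This mixed evidence comes from other species, so check the schedule with a pilot time course in rats.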